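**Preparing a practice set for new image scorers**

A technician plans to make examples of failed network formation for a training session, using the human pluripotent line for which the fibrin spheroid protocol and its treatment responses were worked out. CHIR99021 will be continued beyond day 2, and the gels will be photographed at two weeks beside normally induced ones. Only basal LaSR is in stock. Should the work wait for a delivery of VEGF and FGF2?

In this line, some treatments depend strongly on added VEGF and FGF2, while others give much the same outcome either way. DAPT is of the first kind, leaving no evident vessels with the factors and thinner, shorter vessels without them. That is why compounds with unknown effects are screened in both media, even though untreated networks look alike.

Continued CHIR99021 is of the second kind. It blocks vessels almost or entirely in both media, and the technician needs only pictures of that known outcome. Normally induced spheroids of this line also form networks in basal medium, so the comparison gels need no supplements.

Give all gels 6 µM CHIR99021 on days 0–2. Replace the medium completely, and continue CHIR99021 only in the gels meant to lack networks. Include 5 µg/ml aprotinin except on days 2–4, and feed every three days. Photograph both groups on days 12–14, choosing clear examples of each. Start now with the basal LaSR in stock.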